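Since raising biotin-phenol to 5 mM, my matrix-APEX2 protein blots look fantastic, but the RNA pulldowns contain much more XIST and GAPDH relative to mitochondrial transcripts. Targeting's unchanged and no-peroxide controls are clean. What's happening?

You are probably now labeling RNA outside the matrix. At 5 mM, biotin-phenol raises yield but loses spatial specificity for RNA. Switch to 5 mM biotin-aniline, which also raises yield and tends to stay specific. The blot reports total protein labeling, so it can improve while RNA specificity deteriorates, and a no-peroxide control misses side reactions that also need peroxide.

Why the probes differ is uncertain. Aniline radicals may be quenched sooner, though radicals are very unlikely to travel from an intact matrix to nuclear XIST. If background persists after switching, I'd consider three sources, in this order:

1. Endogenous peroxidases or other heme proteins may be oxidizing the excess probe. Treat cells lacking APEX2 with 5 mM probe and peroxide. If XIST and GAPDH still come down, you have your answer, and less probe is the fix.

2. Labeling may continue during harvest, when released APEX2 meets leftover probe and peroxide. This moves to first place if you scrape, pellet or lyse gently before denaturing. Add unlabeled cells from another species at harvest and test whether their RNA gets captured. To prevent it, wash three times with fresh 10 mM ascorbate, 10 mM azide and 5 mM Trolox, then add TRIzol directly to the dish.

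3. A small mistargeted or unimported APEX2 pool may now label detectably, especially if the probe or extra DMSO stresses mitochondria. Suspect this if the background requires APEX2 and survives direct denaturing lysis. Look for streptavidin staining outside mitochondria at long exposure, and lower expression if you find it.

Before running these, convert your existing qPCR results to percent of input. Rising XIST and GAPDH recovery supports the explanations above. If they are flat and mitochondrial recovery fell, free probe may be competing for the beads, so add another RNA cleanup before capture.

For the next run, compare biotin-aniline at 0.5, 1 and 5 mM against 0.5 mM biotin-phenol, since the best dose may vary with your cells and construct. Load for 30 minutes at 37°C with matched DMSO and use 1 mM peroxide for 60 seconds. Keep 5 mM biotin-aniline if MT-CO1 and MT-ND1 recovery rises while their enrichment over those two contaminants holds. If cells are plentiful, returning to 0.5 mM biotin-phenol is also reasonable.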